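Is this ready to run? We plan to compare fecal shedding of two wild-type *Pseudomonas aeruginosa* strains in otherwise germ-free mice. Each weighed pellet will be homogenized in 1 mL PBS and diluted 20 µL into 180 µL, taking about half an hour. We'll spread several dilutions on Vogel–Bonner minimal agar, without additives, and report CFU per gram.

Most people would worry about other gut bacteria crowding the plates, but your mice have none.

What catches my eye is the stay in buffer before selective plating, since cells can arrive at a test still affected by how they were held. After 30 minutes in PBS, viable *P. aeruginosa* can form far fewer colonies on LB-triclosan, and unequal losses between strains can imitate a difference in shedding.

That requires triclosan in the plate. Your agar selects by metabolism, and recovers PBS-exposed cultures as well as plain LB does. Go ahead as written. For each pellet, multiply colonies by the dilution factor and homogenate volume, then divide by the plated volume and the weight in grams.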